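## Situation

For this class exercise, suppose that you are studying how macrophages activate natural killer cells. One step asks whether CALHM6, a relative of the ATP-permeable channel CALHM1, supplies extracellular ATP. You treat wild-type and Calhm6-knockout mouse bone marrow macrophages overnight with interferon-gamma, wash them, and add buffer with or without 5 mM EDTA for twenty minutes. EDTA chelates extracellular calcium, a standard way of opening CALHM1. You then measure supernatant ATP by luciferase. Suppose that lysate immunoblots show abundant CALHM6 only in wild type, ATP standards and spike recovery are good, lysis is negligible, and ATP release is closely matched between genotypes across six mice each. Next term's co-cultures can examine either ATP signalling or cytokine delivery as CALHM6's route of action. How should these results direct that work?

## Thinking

My first inclination is to read matched release as evidence against ATP and move to cytokines. Could the measurement have hidden a difference? EDTA binds the magnesium that luciferase needs, but spike recovery is good. Dying cells could swamp a small signal, but lysis is negligible. The protein was induced, and close agreement across six mice each makes a large missed effect unlikely. I believe the result.

What I need to know is whether CALHM6 had any chance to release ATP. Calcium removal works for CALHM1 because the channel sits in the plasma membrane, where external calcium helps hold it shut. CALHM6 might be gated differently, which already weakens the inference. But even with identical gating, it would have to be at the surface, and my blot used whole lysate. A channel stored in internal membranes would give the same strong band while neither facing the EDTA nor having a path to the supernatant.

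Is that plausible here? The function I care about involves a natural killer cell, and my wells contained none. I know that immune cells often hold proteins in vesicles and deliver them to a contact site. Interferon could therefore make CALHM6 abundant while a partner cell is still needed to put it to work. I haven't shown that, but it predicts exactly these data, with any ATP release coming through routes both genotypes share. A role in cytokine delivery predicts the same data, so I have gained no real reason to prefer it.

Before next term, I will locate CALHM6 in primed macrophages, alone and touching natural killer cells, using staining that distinguishes surface from internal protein and knockout cells for specificity. An internal pool that moves to contacts would explain why my assay was blind. Plentiful surface protein beforehand would make the negative more meaningful, though gating would remain uncertain.

I am confident that ATP has not been excluded, and much less sure that it is the answer. Since kinship with CALHM1 remains my only positive clue, the co-cultures will examine ATP signalling, with the cells in direct contact.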